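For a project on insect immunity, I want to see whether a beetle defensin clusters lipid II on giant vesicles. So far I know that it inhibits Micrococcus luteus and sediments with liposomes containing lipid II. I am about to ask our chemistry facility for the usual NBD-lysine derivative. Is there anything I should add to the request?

Ask for NBD at the omega end of the undecaprenyl tail instead, plus some unlabelled lipid II. Sedimentation does not tell you whether your defensin grips the pentapeptide. If it does, a dye on the lysine could leave vesicles looking uniform even though the natural lipid would cluster. Image about 0.4 mol% tail probe in treated and untreated vesicles. Because a tail dye could also interfere, verify the outcome by atomic force microscopy, comparing bilayers containing 1 mol% unlabelled lipid II with bilayers containing none.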